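Gluconate is a bulky ion used in place of chloride to silence unwanted currents in neutrophil recordings. It nevertheless passes through the anion channel, with about a sixth of chloride's permeability. That is enough to inflate the small currents being measured.

Bacterial geneticists meet something similar in a standard RNA polymerase mutant intended to abolish binding of the stress signal ppGpp. Its mild phenotype understates the site's importance, possibly because binding partly persists. Each field risks mistaking a reduction for an elimination.

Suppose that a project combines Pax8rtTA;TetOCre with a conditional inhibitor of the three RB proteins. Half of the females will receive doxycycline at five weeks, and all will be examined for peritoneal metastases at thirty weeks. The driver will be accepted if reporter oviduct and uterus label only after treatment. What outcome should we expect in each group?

The untreated mouse, like the chloride-free bath or mutant polymerase, is a presumed zero. Here even slight activity accumulates, because recombined cells stay recombined and can proliferate. The acceptance test can pass while another organ is already affected.

In this line that organ is the thymus, whose epithelium recombines without doxycycline. With RB family inhibition, expect fatal overgrowth in both groups within about two months, before widespread metastasis. Before expanding the colony:

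1. List organs vulnerable to the mutation alongside those expressing Pax8.
2. Collect them, including thymus, from six treated and six never-treated reporters.
3. Score the labelled fraction of EpCAM-positive thymic cells.
4. If they are labelled, pilot the real genotype with and without drug, monitoring breathing and thymus weight.
5. If overgrowth occurs, use earlier endpoints or validate another driver.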